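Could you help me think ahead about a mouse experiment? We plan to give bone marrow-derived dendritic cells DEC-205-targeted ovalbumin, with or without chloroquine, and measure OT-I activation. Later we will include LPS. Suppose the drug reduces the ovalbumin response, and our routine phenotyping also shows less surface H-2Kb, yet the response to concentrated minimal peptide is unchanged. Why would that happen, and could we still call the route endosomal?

Calling it endosomal straight away would credit processing with the whole drop when the presenting molecule had fallen too. Chloroquine can lower MHC-I without changing peptide responses in human monocyte-derived dendritic cells, on limited HLA-A2 evidence. In mouse cells that is a risk to check.

The explanation is open. Concentrated peptide may saturate the T cells and conceal a shortage, or the loss may be too small to matter while chloroquine slows antigen degradation.

I would proceed in this order.

1. Confirm H-2Kb and viability against vehicle at the assay's dose and duration.
2. If the loss is real, first try a subsaturating peptide dose that matches the untreated ovalbumin response, with and without drug.
3. Repeat with LPS accompanying the antigen, including a similarly controlled proteasome inhibitor in both states. LPS can bring out proteasome dependence for DC-SIGN targeting in the human cells, but DEC-205 needs its own test.

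If the dilute peptide response holds, favor processing and verify it another way. If it falls with H-2Kb, assign no route from chloroquine alone.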